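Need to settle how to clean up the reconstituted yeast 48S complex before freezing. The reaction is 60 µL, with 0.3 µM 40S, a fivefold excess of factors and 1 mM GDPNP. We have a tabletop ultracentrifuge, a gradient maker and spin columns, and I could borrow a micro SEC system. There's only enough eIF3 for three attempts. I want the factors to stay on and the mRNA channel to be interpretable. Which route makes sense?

I'd skip purification on the first attempt and freeze the reaction directly, with a mild crosslink on half. At 0.3 µM you already have grid concentration, and any separation dilutes the complex and removes the excess factors that keep it occupied. Free factors add background, but 40S particles are easy to pick.

1. Work out blotting and support conditions with 40S alone, so that this costs no eIF3.
2. Assemble as usual, with magnesium matching the GDPNP on top of your normal concentration. Spin for 10 minutes at about 16,000 g in the cold to remove aggregates.
3. Keep half native. Treat the rest with 0.05 to 0.1% glutaraldehyde for 10 minutes on ice, then quench with 50 mM Tris. Crosslink in HEPES buffer, since Tris and polyamines consume the reagent.
4. Freeze 3 µL per grid at about 80 to 120 nM on 2 nm continuous carbon or graphene oxide, diluting at the last moment into buffer containing GDPNP. Try a couple of unsupported grids undiluted too.
5. Collect a small dataset from each half and classify with masks on eIF3 and the ternary complex. Favor the native sample for the mRNA channel if occupancy is comparable, because fixation can bias head position. If your mRNA leaves part of the channel empty, free GDPNP might bind there, even after cleanup, so try fitting it first to any isolated, nucleotide-sized density.

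If factors still fall off or aggregates dominate, use the second attempt for GraFix. Try a 2.2 mL, 10 to 30% sucrose gradient with 0 to 0.1% glutaraldehyde and GDPNP throughout, at about 50,000 rpm for 90 minutes in a TLS-55 or equivalent. Calibrate with 40S first, remove the sucrose with a desalting spin column, and adsorb longer on carbon to offset dilution.

Borrow the micro SEC only if free factor background is the main problem, and run crosslinked material on a 2.4 mL Superose 6 column. Avoid pelleting and spin concentrators, which lose too much at this scale. Save the third reaction for repeating whatever works best.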